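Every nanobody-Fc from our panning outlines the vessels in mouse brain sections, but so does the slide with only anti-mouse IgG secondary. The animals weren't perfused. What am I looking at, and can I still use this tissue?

You're almost certainly seeing the mouse's own IgG. Without perfusion, plasma stays in the vessels, and anti-mouse secondary outlines them very well. The tissue is still usable, but these slides can't tell you whether any nanobody also binds vessels.

The fix is to detect your constructs without detecting mouse IgG:

- If the Fc is mouse, I'd label the constructs directly with an NHS ester dye such as Alexa Fluor 647. Use an amine-free buffer, aim for two to four dyes per molecule, and confirm that binding survives. Start staining at 1 to 10 µg/mL overnight at 4 °C.
- If the Fc is human or rabbit, use the matching secondary, highly cross-adsorbed against mouse.
- If there's a tag such as FLAG or HA, a rabbit anti-tag antibody is convenient for screening many clones. A goat or rabbit anti-VHH also works, although recognition varies between nanobodies.
- If you have to keep the current secondary, first block with unconjugated monovalent anti-mouse Fab at about 100 µg/mL for two hours or overnight, then wash well. Whole IgG won't do, because its free arm can capture a mouse Fc. Blocking may be incomplete, so repeat the secondary-only control.

Before restaining the panel, run one section with no antibodies, keeping all other steps the same. Blank vessels confirm that the signal comes from the secondary. If they still show, red cells are probably contributing autofluorescence or, with HRP detection, peroxidase activity. Imaging in far red helps with the former, while 0.3% hydrogen peroxide for 30 minutes reduces the latter.

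On the next run, include an irrelevant nanobody with the same Fc at the same concentration, and co-stain for CD31 with a directly labeled antibody. A real endothelial binder should follow the vessel wall and clearly exceed that control at identical exposure. If background still hides weak binders, move to tissue from animals perfused with about 20 mL of PBS before fixation.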